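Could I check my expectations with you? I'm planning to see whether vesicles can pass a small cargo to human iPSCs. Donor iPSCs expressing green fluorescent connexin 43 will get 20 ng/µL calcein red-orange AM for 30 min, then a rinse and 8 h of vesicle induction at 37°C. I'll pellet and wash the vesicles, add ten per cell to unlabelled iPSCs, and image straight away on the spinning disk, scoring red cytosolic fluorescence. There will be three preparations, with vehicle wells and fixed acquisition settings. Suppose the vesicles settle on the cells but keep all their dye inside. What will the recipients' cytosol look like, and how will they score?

The cytosol will look dark in the red channel, about the same as in your vehicle wells, and the recipients will score negative. You should see red vesicles, with green connexin 43 in their membranes, sitting on top of or between the cells.

Once donor esterases have cleaved the AM groups, the calcein is charged and cannot readily cross a lipid bilayer. To fill a recipient, it needs a route such as a connexin channel or membrane fusion. In your scenario it all stays in the vesicles, so contact alone adds nothing to the cytosol.

Could the recipients' own autofluorescence look like delivery? It would have to be appreciable in the red channel and also higher in the vesicle wells than in the vehicle wells. Most cellular autofluorescence comes from NAD(P)H and flavins, which emit in the blue and green, and healthy iPSCs give very little under the roughly 561 nm excitation you would use. You are also imaging straight away, so there is little time for the vesicles to change the cells' metabolism. Whatever faint background exists will be shared by the vehicle wells and recorded at the same settings, so it won't turn these cells into positives.

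So in confocal sections through the cell bodies, I'd expect bright, sharply bounded vesicles beside unfilled cells, with cytosolic red at vehicle level in all three preparations.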